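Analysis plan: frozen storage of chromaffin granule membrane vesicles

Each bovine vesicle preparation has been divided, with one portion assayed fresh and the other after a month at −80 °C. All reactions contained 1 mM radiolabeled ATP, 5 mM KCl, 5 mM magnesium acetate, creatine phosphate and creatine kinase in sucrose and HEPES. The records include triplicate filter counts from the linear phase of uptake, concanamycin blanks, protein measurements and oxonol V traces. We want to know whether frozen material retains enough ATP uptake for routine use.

We will use a standard paired comparison. Separate chloride titrations become necessary when the conditions being compared differ in ATP, because the chloride optimum moves upward with ATP and a shared buffer can then favor one condition. Here, both portions received 1 mM ATP, maintained by regeneration, with chloride near the usual optimum for that level. The mix also has no added sulfate, phosphate or phosphoenolpyruvate to suppress transport. The measurements can be compared as they stand.

1. We will average the technical replicates for each portion and subtract the mean of its own concanamycin blanks, leaving the uptake that depends on the proton pump.

2. Net counts will be divided by that day's counts per nanomole of ATP, the incubation time and the protein mass, giving a rate in nmol per minute per milligram.

3. For every preparation, we will calculate d = ln(frozen rate / fresh rate). The preparation is the unit of replication, so triplicate filters will not count as independent observations.

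4. With n preparations, the 95% confidence interval will be mean(d) ± t × SD(d) / √n, where t has n − 1 degrees of freedom. Exponentiating the mean and both limits will give the fraction of activity retained.

5. We will plot each pair of rates joined by a line, to show whether any single preparation dominates the estimate. Values will be excluded only for recorded handling failures, such as a torn filter.

6. Oxonol responses will be compared in the same paired way. A decline alongside uptake would suggest leakier membranes or a weaker pump, although it would not distinguish between them.

7. Frozen storage will be accepted if the lower confidence limit for retained uptake exceeds our chosen threshold of 0.8. An interval spanning that threshold will be reported as inconclusive.

The report will give the assay composition together with the estimate.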